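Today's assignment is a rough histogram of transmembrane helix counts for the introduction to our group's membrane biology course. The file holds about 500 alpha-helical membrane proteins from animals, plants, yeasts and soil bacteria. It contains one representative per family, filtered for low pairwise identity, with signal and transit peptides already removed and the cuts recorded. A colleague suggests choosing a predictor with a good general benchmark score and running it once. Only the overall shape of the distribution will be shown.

Is a general score a reasonable guide for this file? I know it can mislead badly within one family. There, many sequences share the same awkward feature, and a tool that mishandles it repeats the error across the set. Using profiles or knowing the fold gives no assurance in that case.

My file, though, has one representative per family. It has had its redundancy removed much as a general benchmark has, so there is no block of near copies to multiply a single mistake. My colleague's suggestion fits the job, and I will follow it.

1. I will pick a predictor that does well on a broad, nonredundant benchmark of alpha-helical proteins. I will look at per-protein accuracy, since one wrong helix changes a count.
2. I will use the trimmed sequences as supplied. Where the record shows that a signal peptide was removed, I will constrain the new N-terminus to be non-cytosolic.
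3. I will run the program once and save its version and settings.
4. I will confirm that every sequence returned a result and look over a few proteins whose topology I know. Tool performance has differed between labs, and this is a cheap way to check my installation and parsing.
5. I will count the membrane segments in each protein and plot one bar per count.
6. I will label the counts as predicted and name the program. The caption will present its benchmark accuracy as a rough guide and say that some individual counts will be wrong.

I do not need subfamily scoring or a weighted consensus for this picture. If someone later expands one representative into hundreds of relatives, I will test several predictors on that family before reporting its counts.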